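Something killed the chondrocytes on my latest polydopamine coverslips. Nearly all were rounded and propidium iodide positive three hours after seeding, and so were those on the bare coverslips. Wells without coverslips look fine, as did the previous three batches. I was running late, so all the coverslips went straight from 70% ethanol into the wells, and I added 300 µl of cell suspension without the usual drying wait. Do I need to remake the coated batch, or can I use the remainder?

You can use the remainder. Ethanol carryover almost certainly killed the cells, since bare coverslips did the same and wells without coverslips were fine. Just 20 µl of 70% ethanol in 300 µl gives over 4%, with much more at the glass where the cells land.

1. After the ethanol, stand the coverslips on edge in the hood until both faces are dry, usually 20 to 30 minutes.
2. Rinse twice with sterile PBS and once with medium. When you're rushed, three 1 ml PBS washes can replace drying, provided you lift each coverslip to flush underneath.
3. If the chondrocytes are precious, seed one coated and one bare coverslip first and check at three hours. Should both still die, use fresh ethanol and rewash, in case the bath was contaminated.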